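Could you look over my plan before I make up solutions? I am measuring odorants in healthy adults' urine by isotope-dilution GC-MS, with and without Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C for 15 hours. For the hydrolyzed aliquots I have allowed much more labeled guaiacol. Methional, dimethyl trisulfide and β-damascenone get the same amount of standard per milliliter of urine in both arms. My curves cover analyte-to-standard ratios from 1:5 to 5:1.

Raise those three spikes in the hydrolyzed arm too, by about tenfold for methional, fifteenfold for dimethyl trisulfide and thirtyfold for damascenone. Although they lack obvious conjugation sites, treatment increases them by roughly those amounts, which would put typical samples above your curves. Make a separate mixture, calculating each amount as untreated concentration × urine volume × that factor, and add it after incubation. The factors are provisional, especially for damascenone, and people differ widely. Test a few donors individually, then adjust until analyte and standard are about equal.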